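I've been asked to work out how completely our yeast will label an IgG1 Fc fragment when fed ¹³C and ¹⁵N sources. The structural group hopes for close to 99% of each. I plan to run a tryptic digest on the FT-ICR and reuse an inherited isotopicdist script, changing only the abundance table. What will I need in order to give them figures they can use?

I need trustworthy predicted masses before anything else. With abundances pushed near 100%, isotopicdist can shift peptide peaks by more than 5 ppm, and I could waste days recalibrating a healthy instrument.

For each peptide, I'll take the unlabeled monoisotopic mass and add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen. My lightest simulated peak at complete labeling should land there. I'll also hold the centroids against js-emass at the expected enrichment. A discrepancy of around 1 ppm or more in either means I take up js-emass and give it the same hand check.

Then I'll search carbon and nitrogen together on large, strong peptides, stepping by 0.1 percentage point and minimizing root-mean-square intensity error. Calibration and matching must both be at 1 ppm, since even 2 ppm leaves many pairs plausible.

Doubly labeled Fc peptides from yeast are unevenly labeled and give no single good fit, even with js-emass. I won't loosen the tolerance to force one. Once my masses are verified, I'll give the group a range of enrichments.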